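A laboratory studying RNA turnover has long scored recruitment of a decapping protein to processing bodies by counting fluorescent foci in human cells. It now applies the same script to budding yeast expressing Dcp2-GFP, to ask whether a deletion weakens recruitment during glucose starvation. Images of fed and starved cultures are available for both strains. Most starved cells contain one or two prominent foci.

With so few foci, measure their size and brightness. Weaker recruitment can shrink and dim a focus without removing it, so counts may separate fed from starved yeast yet miss a partial defect.

Make sure the size filter retains the largest foci. For each cell, sum their areas, then divide their mean fluorescence by that of the remaining cytoplasm, which helps correct for expression. Cells without foci have zero area and no ratio, so report their frequency too. Choose these readouts before comparing strains, and test them across independent cultures.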